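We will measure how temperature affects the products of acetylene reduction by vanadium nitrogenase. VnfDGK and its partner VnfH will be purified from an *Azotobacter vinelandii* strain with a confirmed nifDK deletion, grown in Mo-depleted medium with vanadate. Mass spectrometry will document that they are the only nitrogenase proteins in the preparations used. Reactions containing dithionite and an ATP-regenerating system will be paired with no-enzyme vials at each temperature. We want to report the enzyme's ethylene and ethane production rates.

Both gases, where they exceed the no-enzyme vials, will be attributed to vanadium nitrogenase. Peak areas will be converted to amounts using standards for each gas. We will subtract the blank for the matching temperature, divide by reaction time and mass of VnfDGK, and calculate the ethane-to-ethylene ratio from the corrected values. Ethane too low to measure will be reported as below the detection limit, with that limit stated.

Attribution would need more support in whole cells that carry NifDK and have been starved of molybdenum in the presence of vanadate. In that setting, *A. vinelandii* without either alternative nitrogenase gives about the same ethylene and ethane as its parent, so the gas cannot reveal which protein made it. Our reactions contain one nitrogenase of known identity, isolated from a strain unable to make NifDK. The assignment rests on what is in the vial.

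A comparison of cultures with and without Mo would add nothing to this question. The no-enzyme vials will serve as the negative control, and the corrected rates will be reported as Vnf activity.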